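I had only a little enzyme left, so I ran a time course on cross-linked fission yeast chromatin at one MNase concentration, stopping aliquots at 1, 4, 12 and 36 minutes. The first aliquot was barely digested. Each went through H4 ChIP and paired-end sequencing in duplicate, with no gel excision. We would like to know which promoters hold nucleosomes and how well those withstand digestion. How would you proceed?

Your best evidence is the short DNA in the one-minute sample. Fragile nucleosomes are already cut internally by then, so a nucleosome-sized window misses them. In an all-size track, intact particles swamp them, and their promoters still look empty.

1. Disable filters that discard short inserts. Split each library into fragments under 140 bp and fragments of 140–200 bp, checking that the boundary sits just below the mononucleosome peak.

2. Pool consistent duplicates within time points. Convert each size class at each time to counts per million (CPM) of its own total. This is what makes the scarce short fragments visible.

3. Calculate depth as fragment count × repeat length / mappable genome size, using your strain's repeat length. Aim above 240 overall and 1.3 for one-minute short fragments. Missing calls at low depth do not prove depletion.

4. Call candidates from the one-minute short track, and ordinary nucleosomes from the longer class pooled across times.

5. Require at least five fragments per candidate. Keep those that overlap no ordinary nucleosome or have at least fourfold more short than long CPM at one minute, which excludes ordinary breakdown products.

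6. Regress log2(short CPM + pseudocount) on log2(minutes), using the median of sample medians as the pseudocount. Remove the slopes' GC trend with LOESS at span 0.1. Strongly negative scores mean instability.

7. Plot score against rank, scaling both axes from zero to one. Call the low tail fragile until the smoothed slope first drops below one. Flag promoters with a call within 200 bp upstream of the start site.

The evidence comes mainly from concentration series in fly and yeast, so check that time behaves equivalently. Flagged promoters should show an early short-fragment peak inside the mononucleosomal trough, while at 36 minutes short fragments should mirror the ordinary array. H4 ChIP ties the signal to histones, but it gives no absolute occupancy and cannot separate unwrapped nucleosomes from hexasomes.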